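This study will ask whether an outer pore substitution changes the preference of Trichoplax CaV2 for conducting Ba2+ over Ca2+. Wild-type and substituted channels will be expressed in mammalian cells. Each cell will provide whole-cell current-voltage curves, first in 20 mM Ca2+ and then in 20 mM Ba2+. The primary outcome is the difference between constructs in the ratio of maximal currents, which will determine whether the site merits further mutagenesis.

The conventional analysis takes ratios from plain step families, but wild-type Ba2+ currents decay across pulses even with 60 s recovery periods at -100 mV. The resulting ratio is unstable and can be off severalfold, so a difference in decay could pass for a difference in permeation.

We will therefore analyze only sweeps in which a 50 ms prepulse to -200 mV leads directly into the test step, because this prevents the decay. The requirement applies to both constructs in both ions. Cells will rest at -100 mV for 30 s between 200 ms tests spanning -50 to +80 mV. We will select cells with approximately 100 pA of Ca2+ current to limit voltage error, and exclude those whose seals deteriorate.

The prepulse's effect on the substituted channel is untested. Each construct will therefore receive repeated +10 mV steps with and without it in each ion, and any decline that survives it will be investigated first. Once stability is confirmed, we will divide maximal Ba2+ current by maximal Ca2+ current within cells and compare constructs.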